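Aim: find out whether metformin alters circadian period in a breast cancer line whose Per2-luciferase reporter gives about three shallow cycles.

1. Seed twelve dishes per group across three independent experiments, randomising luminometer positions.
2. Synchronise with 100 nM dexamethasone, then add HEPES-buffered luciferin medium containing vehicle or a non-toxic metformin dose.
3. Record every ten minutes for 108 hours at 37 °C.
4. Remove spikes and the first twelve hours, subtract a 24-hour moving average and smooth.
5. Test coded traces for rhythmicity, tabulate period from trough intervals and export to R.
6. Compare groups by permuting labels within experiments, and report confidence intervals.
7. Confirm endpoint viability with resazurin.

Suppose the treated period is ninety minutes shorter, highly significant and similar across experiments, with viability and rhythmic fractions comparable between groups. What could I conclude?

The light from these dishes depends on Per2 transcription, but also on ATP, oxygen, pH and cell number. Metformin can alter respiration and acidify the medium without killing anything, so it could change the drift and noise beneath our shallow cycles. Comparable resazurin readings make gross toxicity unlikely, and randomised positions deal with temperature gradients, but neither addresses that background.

When would such a change distort the period we measure? With many strong cycles of steady shape, it should matter little, because landmarks are sharp and any displacement is spread over many intervals. A constant phase shift is harmless too, since it leaves spacing intact. The danger comes when cycles are few, shallow and changing in shape, and we already know that ours are few and shallow. With three troughs, moving the last one three hours earlier produces the whole ninety minutes.

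Other landmarks need not follow it. A bending baseline or a widening peak moves rising and falling crossings in opposite directions, so another estimator could report lengthening from these very traces. If treated dishes share the distortion, either answer could be reproducible and highly significant. This also gives us a way to look for distortion without knowing its cause, because a faster clock with an unchanged waveform should shorten every kind of interval.

Shortening is therefore not yet established. We should take hours 24 to 96 and calculate period from troughs, peaks, rising crossings, falling crossings and a damped cosine fit, giving each its own Bonferroni-corrected permutation test without averaging them. We can report shortening if the directions agree, and only tentatively if troughs alone show it. If significant results conflict, we should say that the direction depends on the method and remains unresolved.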